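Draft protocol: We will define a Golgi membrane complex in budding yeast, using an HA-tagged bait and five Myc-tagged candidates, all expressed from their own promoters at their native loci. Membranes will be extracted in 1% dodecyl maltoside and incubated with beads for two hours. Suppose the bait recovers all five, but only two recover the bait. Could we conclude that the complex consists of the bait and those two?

Comments: Overexpression artefacts would be most reviewers' first concern, but native promoters make them unlikely.

The weaker point is that three candidates would be dismissed on a single criterion, without independent examination. Rules modelled on typical cases reject genuine ones that behave unusually. In plant genomics, discarding every short upstream reading frame that sometimes appears fused to the main protein loses real regulators, whose genes also make fused splice variants.

Your criterion is reverse recovery, and it could halve the apparent complex. Trypanosome membrane subunits can co-precipitate in a single direction, possibly because of inaccessible tags or dissociation on the beads. Other labs' findings are mixed, so in yeast this is a suspicion to test. The supposed result supports two candidates and leaves three open.

1. Find conditions giving a sharp bait band on native PAGE. If the complex falls apart, this approach cannot decide membership.
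2. Run all five candidates alongside it, with untagged yeast to expose any large band due to anti-HA alone.
3. Accept reproducible co-migration with specific precipitation either way.
4. For any absent band, run a descending detergent series, since detergent can remove one subunit and spare the rest. Only if it stays absent should you try the other terminus or report association alone.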